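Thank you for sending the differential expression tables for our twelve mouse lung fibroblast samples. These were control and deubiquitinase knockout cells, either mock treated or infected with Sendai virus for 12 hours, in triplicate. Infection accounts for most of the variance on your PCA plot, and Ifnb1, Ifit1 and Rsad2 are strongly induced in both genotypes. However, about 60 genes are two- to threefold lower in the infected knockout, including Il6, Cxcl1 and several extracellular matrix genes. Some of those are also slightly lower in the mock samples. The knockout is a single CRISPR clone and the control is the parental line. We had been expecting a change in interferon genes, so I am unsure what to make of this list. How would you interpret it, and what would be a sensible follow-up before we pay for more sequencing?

My leading interpretation is a clonal difference between the knockout and the parental line. Fibroblast clones vary considerably in matrix and inflammatory gene expression, and the reductions in mock samples fit that. Triplicates of one clone measure culture variation, so even very small p-values cannot separate the effect of the knockout from that of cloning.

A real effect on NF-κB signalling is the next possibility, since Il6 and Cxcl1 are both targets, and this branch can fail while interferon stays normal. The interferon response looks broadly intact, although one strong stimulus at 12 hours could hide an early or modest defect. Wild-type Sendai itself can also mask a partial loss, possibly through its interferon antagonists, though how often is unknown.

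I would first fit a genotype-by-infection interaction to the existing counts, which costs nothing. Genes that start lower but rise by the same factor reflect a baseline difference, whereas those with weaker induction are better signalling candidates. Plot the individual counts too, because triplicates give this test limited power.

The most informative experiment is a rescue. Put the wild-type deubiquitinase, a catalytically dead version or empty vector into the clone, aiming for near-endogenous expression. Alongside that, make fresh knockout pools with two independent guides and a non-targeting control, confirming protein loss by western blot. If you can only manage one approach, start with the pools, which avoid cloning altogether.

Use qPCR for Il6, Cxcl1, Nfkbia, Ifnb1, Ifit1, the IRF7-dependent non-α4 Ifna subtypes and two of the matrix genes at 0, 4 and 12 hours, in three independent experiments. Test your current Sendai dose and a tenth of it. Before calling interferon unaffected, include transfected 5′-triphosphate dsRNA, which supplies no viral proteins, and a C- or V-deficient Sendai strain if available. Adding TNF at 10 ng/ml for 1 to 2 hours will show whether any defect extends beyond viral sensing.

If the changes recur with both guides and reverse with rescue, examine IκBα degradation and p65 nuclear entry, and consider sequencing those matched cells. If they occur only in the original clone and resist rescue, I would set the list aside and save the sequencing money.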